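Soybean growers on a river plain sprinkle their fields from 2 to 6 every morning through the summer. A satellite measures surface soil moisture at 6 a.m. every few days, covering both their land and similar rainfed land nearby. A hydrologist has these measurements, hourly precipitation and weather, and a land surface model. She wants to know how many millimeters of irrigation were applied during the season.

Each observation can be written as y = θ(I, schedule) + ε, where θ is modeled moisture, I is the irrigation amount, and ε is noise with standard deviation σ.

A linear reservoir's mean moisture would be independent of schedule. In a land surface model, however, pulses can sustain a higher mean than continuous delivery, possibly because less evaporates. Timing therefore changes the overall level as well as where the overpass falls in the drying cycle.

1. Run equal totals under morning and continuous schedules. Call the morning-minus-continuous difference in mean overpass moisture D. Vary the total to find S = Δθ/ΔI. A continuous fit closes the gap by adding water, so its error is approximately D/S. An offset of 0.01 cm³/cm³ can translate into 20% or more, and the season can come out around one and a half times too large.
2. Remove this offset by watering every candidate from 2 to 6 a.m. If those hours are doubtful, repeat with alternatives and report the spread.
3. Inspect model–observation differences on the rainfed land, because any offset is amplified likewise. Rescaling to an unirrigated model's climatology would discard the signal itself.
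4. Divide the season into windows of 16–24 days. Below roughly 10 days, the fit mostly reflects initial moisture.
5. Simulate about 100 amounts per window. A prior reaching much further above the truth than below converts noise into excess irrigation, particularly in rainy periods.
6. Independent Gaussian errors give each candidate the weight w = exp(−Σ(y − θ)²/(2σ²)), summed over the window. With W denoting its total water input, irrigation equals ΣwW/Σw minus precipitation. Resample states by weight, advance, and sum the windows.
7. Retrieve synthetic truths with correct and incorrect schedules, and use them to settle the window length. Examine seasonal bias, which near-perfect correlation can conceal.

These rough sizes rest on one model and site, and results elsewhere are mixed, so recompute D and S for your own soil and climate.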